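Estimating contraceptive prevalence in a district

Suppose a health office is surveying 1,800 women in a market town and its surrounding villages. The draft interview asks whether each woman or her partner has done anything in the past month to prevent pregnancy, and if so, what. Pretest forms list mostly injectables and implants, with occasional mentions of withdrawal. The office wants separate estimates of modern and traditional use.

Although clinic methods seem too memorable to omit, an open question can miss many of their users. In some settings, implant and injectable reports double once these methods are named. Follow-up questions confined to withdrawal and periodic abstinence would leave that use hidden.

After the opening question, describe every method not volunteered and ask whether it was used in the same month. Include women who said no and women who have already named something. Keep the two sets of answers separate.

For each set, calculate the weighted shares using only modern methods (M), only traditional methods (T) and both (C). The modern gain is ΔM + ΔC. If each woman is classified by her most effective method, the traditional gain is ΔT, and the modern gain will usually be larger. If all her methods count, the traditional gain is ΔT + ΔC, and either may lead. Report both versions.

Results differ among research groups, and prompts may also invite overreporting. Pilot in both town and villages, and check large gains by comparing interviewers and requesting insertion or injection dates.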